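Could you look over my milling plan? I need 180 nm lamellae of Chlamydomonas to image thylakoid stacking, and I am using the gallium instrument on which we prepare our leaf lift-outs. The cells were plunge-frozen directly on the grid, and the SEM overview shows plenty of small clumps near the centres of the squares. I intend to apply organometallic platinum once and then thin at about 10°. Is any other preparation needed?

Your cells were frozen on the grid and have never been cut, so your usual single coating is the right starting point.

Extra preparation matters for serial lift-out sections, which have a roughly milled front and a freshly exposed top. Polishing through that bare top tends to groove the front and spoil its coating, so those sections are capped, polished and coated again. You have no milled face to repair, and your beam will enter through the surface you have just coated.

Choose clumps free of ice contamination and apply your normal platinum dose, making sure it covers the side facing the beam. Rough-mill at your planned angle, lower the current as the lamellae get thinner, and finish at around 50 pA. Watch that a thin rim of platinum remains at the front throughout.

The extra capping sequence has had mixed results between labs even for lift-outs, and it is untested for on-grid milling. Check your first lamellae by cryo-TEM, and lengthen the deposition if the rim has eroded away.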